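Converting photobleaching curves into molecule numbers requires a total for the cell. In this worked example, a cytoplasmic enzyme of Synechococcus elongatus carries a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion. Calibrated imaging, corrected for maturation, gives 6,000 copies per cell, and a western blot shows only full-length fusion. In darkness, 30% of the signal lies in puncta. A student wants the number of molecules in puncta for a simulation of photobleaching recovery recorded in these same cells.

Doubling the count out of habit would put twice as many molecules in the simulation as were under the microscope. That adjustment belongs to a different question, namely how much protein an untagged cell contains. In S. elongatus, this tag tends to lower abundance, and dividing by a tagged-to-wild-type ratio of about 0.5 is a provisional, thinly supported way to recover the native level.

Here the simulation describes the very cells that were imaged. The total, the punctate fraction and the recovery curves all belong to the fusion strain. Whatever tagging did to abundance is already part of the system being modeled, and no number is being transferred to the wild type.

Proceed with the ordinary calculation, multiplying the total by the fraction of signal in each pool. The puncta contain 6,000 × 0.30 = 1,800 molecules per cell, and the remaining 4,200 are diffuse. The blot supports assigning the fluorescence to intact fusion. Carry through the usual uncertainty from calibration and from outlining the puncta, and label both values as counts for the tagged strain.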